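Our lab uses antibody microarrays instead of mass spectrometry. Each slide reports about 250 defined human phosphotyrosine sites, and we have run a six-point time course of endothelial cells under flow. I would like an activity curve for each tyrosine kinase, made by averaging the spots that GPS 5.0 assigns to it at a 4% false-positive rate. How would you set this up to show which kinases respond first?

Two kinases assigned mostly the same spots will have similar curves whatever the cells are doing, so settle the assignments first. GPS tyrosine sets overlap more at 4% than at 15%, even for remote relatives. That comes from the predictions, so changing instruments does not avoid it.

Score a reference proteome without filtering, select the known phosphotyrosines, and apply 15%, 9% and 4% in turn. For each pair with a and b sites, of which c are shared, compute J = c/(a + b − c). Tally kinases with any J near or above 0.5, noting their families. Repeat using only your arrayed sites, since these determine the curves.

Antibodies tend to target well-studied sites, which may be just where the models' best scores coincide. That mechanism is uncertain, but you can look for the bias by plotting kinases per site at 4% against the number of databases listing each site.

Beginning with 15%, select whichever cutoff minimises the tally while retaining enough spots. Draw one joint curve for kinases that still overlap heavily, and make no claim about their order.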